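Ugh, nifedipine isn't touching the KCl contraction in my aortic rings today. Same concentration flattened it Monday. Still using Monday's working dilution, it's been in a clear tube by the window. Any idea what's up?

Your nifedipine has almost certainly photodegraded. It's very light sensitive, and daylight can inactivate a dilute solution within hours, so discard Monday's tube.

Make a fresh dilution from stock that has been kept dark. If the stock also sat out, start from powder at 10 mM in DMSO (3.46 mg/mL) and freeze foil-wrapped, single-use aliquots at −20 °C. Dilute on the day, keep bath DMSO at or below 0.1%, and shade the baths too.

You can probably rescue today's rings. Add fresh nifedipine at 1 µM on the plateau of a 60 to 80 mM KCl contraction, give a second ring vehicle, and allow 20 to 30 minutes.

- If tension falls most of the way to baseline, the old dilution was the problem. Use your other rings for the experiment, because nifedipine washes out slowly.
- If nothing happens, try 10 µM verapamil or diltiazem. Relaxation with either points to bad nifedipine stock or a dilution error.
- If a sizable contraction resists both, try 1 µM prazosin, since high potassium can release noradrenaline from nerve endings in the wall.

Repeat any runs since Monday that used that tube, even if the drug seemed to work, because the real concentration was probably lower than you recorded.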